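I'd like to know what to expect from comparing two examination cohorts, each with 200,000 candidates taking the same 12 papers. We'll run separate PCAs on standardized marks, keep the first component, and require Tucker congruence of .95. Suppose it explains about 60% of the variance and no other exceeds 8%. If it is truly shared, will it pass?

You are comparing independently fitted patterns against a strict cutoff, which can make identical structures look different. With several rotated components in modest, noisy samples, exact sharing often misses .95, and it is better judged by the fit lost in a joint model with equal loadings.

That failure needs appreciable sampling error, or axes that can mix. Your single component stands far above the rest, so its direction is well defined, and there is nothing to rotate. With so many candidates, its loadings will barely move from sample to sample.

Expect congruence very near 1 if it is shared. Run the two PCAs as planned, align their signs, and read a clear miss as a real difference.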